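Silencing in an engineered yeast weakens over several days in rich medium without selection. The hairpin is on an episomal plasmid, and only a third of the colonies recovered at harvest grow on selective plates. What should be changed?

Integrate the hairpin cassette into the genome. With only a third of the cells retaining the marker, plasmid loss is very likely the cause, and any growth penalty from silencing helps plasmid-free cells take over.

1. Insert the cassette at a characterised neutral locus, such as HO in Saccharomyces cerevisiae, along with any silencing machinery that is also on plasmids.
2. Use a strong promoter such as TDH3 or TEF1 to offset the lower copy number. Add a copy at a second locus if silencing is too weak.
3. Confirm both junctions and the intact hairpin in three independent clones, since inverted repeats can rearrange.
4. Grow them without selection for the full process duration, comparing target transcript early and at harvest.

If you need results sooner, keep the plasmid and maintain selection throughout. An auxotrophic marker requires dropout medium, while rich medium needs a drug marker, such as kanMX with about 200 µg/mL G418. Start each run from a fresh selective preculture.

To check that plasmid loss explains everything, regrow a few marker-positive harvest colonies under selection and measure knockdown. Full silencing supports that explanation, while weak silencing suggests reduced copy number or a damaged hairpin. If silencing also fades after integration, use an inducible promoter and switch it on once most growth is complete.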